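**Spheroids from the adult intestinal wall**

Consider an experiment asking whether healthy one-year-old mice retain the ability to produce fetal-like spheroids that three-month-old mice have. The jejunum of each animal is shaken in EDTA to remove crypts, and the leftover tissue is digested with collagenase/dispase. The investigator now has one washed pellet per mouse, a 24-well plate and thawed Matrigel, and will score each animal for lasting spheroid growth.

These cells must be allowed to attach before they are covered. Stirring them into Matrigel, as one does with crypts, leaves about two mice in three without spheroids, and such losses could be misread as an effect of age. Placing gel-suspended cells over an underlay has the same defect.

First solidify 150–200 µL Matrigel in each well at 37°C. Pipette on the cells in roughly 250 µL of liquid EGF/Noggin/R-spondin medium, and incubate for one hour at 37°C in 5% CO2. Carefully aspirate, then seal the adherent cells under 100–150 µL Matrigel. When this is firm, supply 500 µL of the same medium with 10 µM Y-27632. Two days later, begin feeding basal medium on alternate days.

Most or all animals should show clear cysts near day six. Passage these into ordinary domes every four to six days, and score a mouse positive only if growth continues without mesenchyme or added factors. Because support for the technique comes from a single laboratory, first try both formats on portions of the same digest.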